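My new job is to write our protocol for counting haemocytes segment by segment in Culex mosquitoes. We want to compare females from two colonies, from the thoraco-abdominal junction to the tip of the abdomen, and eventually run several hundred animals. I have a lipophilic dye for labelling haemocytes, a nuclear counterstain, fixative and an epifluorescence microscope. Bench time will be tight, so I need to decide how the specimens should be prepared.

Most people would open every mosquito and count straight down the heart. But in female Anopheles gambiae labelled with CM-DiI, that can cost cells in the first segment and make thoracic cells harder to see, while leaving enough to seem fine. For Culex and our dye, I should anticipate the same and test it.

My leading explanation is that damaged flight muscle takes in dye and its brightness covers nearby cells. If cells vanished where the background stayed dark, I would lean towards their being dislodged. Counting first protects me from both.

Here is my draft, with amounts borrowed from Anopheles as starting values.

1. I will inject 0.15–0.20 µl of dye with nuclear stain in PBS through the thoracic anepisternal cleft. For CM-DiI, 75 µM from a roughly 1 mM stock is likely to be right, with 0.75 mM Hoechst 33342.

2. I will hold the live animals for 20 minutes at 27°C, chill them on ice, inject 16% formaldehyde, and clip off the head, legs and wings.

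3. With each one dorsal side up at 200–400×, I will count the junction and segment one through the cuticle. I will require both labels and a diameter of 9–18 µm, after confirming that this range suits Culex.

4. Only then will I dissect and count the remaining segments.

5. Before the big run, I will count all sites in about 15 intact females, dissect them and recount each one, looking for muscle that has newly lit up.

The cuticle may hide some cells, so I will check visibility in both colonies and use one preparation per site throughout.

If the front counts hold in those pairs, I will change my mind and allow dissection there to save time. Until then, the protocol says to count those sites intact.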